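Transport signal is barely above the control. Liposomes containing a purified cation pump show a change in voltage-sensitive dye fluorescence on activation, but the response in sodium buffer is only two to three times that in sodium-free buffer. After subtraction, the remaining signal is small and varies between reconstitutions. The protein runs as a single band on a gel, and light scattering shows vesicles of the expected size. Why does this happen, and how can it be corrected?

My first suspicion is that your sodium-free control contains real pumping, so you are subtracting activity. Some sodium pumps move protons when sodium is absent, and a voltage dye reports either. Run protein-free liposomes in both buffers: a flat trace points to the first cause below, while a similar background points to the second.

1. The pump is active in the control. Raise the pH to about 8 to reduce proton competition, and exclude sodium from NaOH and buffer salts. Use empty or inactive-mutant liposomes as the baseline. If yours is a KR2-like rhodopsin and you replaced sodium with potassium, that may be weakly pumped too. The evidence is mixed, so check whether the background falls with non-transported N-methyl-D-glucamine at the same residual sodium.
2. Activation disturbs the dye. If you use light, reduce bleaching and filter it out of the detector.
3. The vesicles leak. Residual detergent is a common source of batch variation. Impose a potassium diffusion potential with valinomycin, and if it fades within a minute or so, add more Bio-Bead changes, including one overnight. This also calibrates each batch in millivolts.
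4. Incorporation is poor or opposing orientations cancel, which neither of your checks reveals. Test by flotation and protease accessibility, then try insertion into preformed, detergent-destabilised liposomes at lipid-to-protein weight ratios of 20 to 100.

Compare initial rates, because voltage builds quickly and plateaus can make fast and slow pumping look alike. If the difference stays marginal, measure sodium directly with sodium-22 uptake, providing a permeant counterion to relieve the voltage.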